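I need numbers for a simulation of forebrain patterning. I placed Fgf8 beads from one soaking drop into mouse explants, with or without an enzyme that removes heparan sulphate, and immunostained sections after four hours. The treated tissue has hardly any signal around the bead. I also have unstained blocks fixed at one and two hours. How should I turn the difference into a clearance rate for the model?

Hold off on fitting clearance. A model with equal, constant sources will assign all missing protein to the tissue, yet beads in tissue lacking heparan sulphate can lose about half their signal within hours. The gradient may even start above control before collapsing.

Stain your earlier blocks in parallel. For every explant, measure a thin band just inside the bead's edge at a common, unsaturated exposure. Separately measure tissue in 10 µm rings to 200 µm. Subtract blank-bead backgrounds and scale to one shared reference.

Compare bead signal by treatment and time using two-way ANOVA with confidence intervals. Estimate tissue differences from profile areas and slopes at early times when beads match, and use steady-state equations only if successive profiles agree within that group. Dividing by final bead brightness is not a validated fix, since the gradient also reflects earlier output.

Evidence for this depletion is narrow, so let your own beads define the usable window. If none match, report that these data cannot separate clearance from source loss.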